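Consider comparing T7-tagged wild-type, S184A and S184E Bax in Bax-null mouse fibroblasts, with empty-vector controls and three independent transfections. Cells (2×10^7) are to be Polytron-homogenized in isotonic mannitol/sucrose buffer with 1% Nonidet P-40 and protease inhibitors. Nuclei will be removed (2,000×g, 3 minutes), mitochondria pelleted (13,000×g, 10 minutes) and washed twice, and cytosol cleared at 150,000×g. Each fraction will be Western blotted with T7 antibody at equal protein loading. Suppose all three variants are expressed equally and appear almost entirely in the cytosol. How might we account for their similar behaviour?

Differential centrifugation was developed for homogenates broken mechanically in detergent-free isotonic buffer. It relies on mitochondria surviving as intact particles, heavy enough to pellet at 13,000×g and still carrying their outer membrane proteins. Mannitol and sucrose protect them against osmotic swelling, but give no protection against detergent.

This homogenate contains 1% Nonidet P-40, roughly fifty times its critical micelle concentration and a standard strength for whole-cell lysis. The few milligrams of membrane lipid or less in these cells would be readily dissolved in an ordinary homogenization volume. Bax anchored in the outer membrane would pass into small detergent complexes, which mostly remain in solution even at 150,000×g. The supposed cytosol is therefore a detergent extract of most of the cell, and the mitochondrial pellet is largely insoluble residue. Ordinary carryover between fractions would shift only a modest share of the signal, whereas solubilization can shift nearly all of it. Equal protein loading cannot restore the distinction.

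Could the variants really behave alike? Serine 184 lies in the C-terminal membrane-targeting helix. Wild-type Bax is mostly cytosolic in unstressed cells, and the charged S184E substitution favours the cytosol, so those two results are plausible. S184A, however, is expected to associate strongly with mitochondria, and its apparent solubility is the warning sign. Nonidet P-40 also changes Bax conformation and promotes its dimerization, so these extracts are unsuitable for judging its native activation state.

The similarity is most likely an extraction artefact and says nothing about whether residue 184 controls localization. Blotting the existing fractions for Tom20 or VDAC and COX IV should reveal mitochondrial membrane proteins in the cytosol. The experiment should be repeated with Dounce homogenization or nitrogen cavitation without detergent, adding detergent only after the fractions are separated, and comparing equal cell equivalents. S184A should then be enriched in mitochondria, with wild-type mostly and S184E almost entirely cytosolic.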